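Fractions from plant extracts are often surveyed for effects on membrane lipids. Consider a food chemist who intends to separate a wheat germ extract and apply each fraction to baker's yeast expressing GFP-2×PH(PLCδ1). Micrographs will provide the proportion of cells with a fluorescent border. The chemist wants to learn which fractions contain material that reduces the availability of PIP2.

Test the fractions in yeast with partly depleted PIP2 before discarding any. The precedent is neomycin, which at 5 mg/mL for five hours lowers this probe's membrane labeling in depleted YPH499 cells while leaving it visible in normal ones. Plant constituents are not guaranteed to act similarly, but a survey of normal cells would overlook any that do.

Depletion is achieved with galactose-inducible myristoylated p110α, which phosphorylates PIP2 to PIP3. A kinase-dead strain provides the control. Both reporter strains are raised in raffinose and then receive 2% galactose for five hours, accompanied by a fraction, its solvent, or 5 mg/mL neomycin. The percentage of bordered cells is judged against solvent in the same strain, because the enzyme itself reduces it.

Propidium iodide allows the count to be made with and without dead cells. An effect that goes away on their removal suggests lysis, whereas one that remains may be either binding or membrane disturbance. Fractions active in living control cells need no sensitization, and those active only in depleted cells should be tracked in that strain. Where neomycin alone is effective, p110α induction must be verified in the fraction's presence before a negative is recorded. This matters for extracts, which may contain repressing glucose. Failure of neomycin too calls for checks of induction and lysis.

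Growth of spotted cells supplies evidence independent of fluorescence. All strains are compared on galactose plates, where neomycin is more toxic than on glucose. At 2 mg/mL it restricts soluble p110α cells more than kinase-dead ones. At 5 mg/mL it restricts PLC1 overexpressers more than vector controls, which weighs against PIP3 alone being responsible. Calcofluor white (5 µg/mL) and Congo red (10 µg/mL), respectively, serve as nonselective wall-stress controls.

Describe fractions that need sensitization as consistent with reduced PIP2 availability, and purify them further for binding and lipid assays.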